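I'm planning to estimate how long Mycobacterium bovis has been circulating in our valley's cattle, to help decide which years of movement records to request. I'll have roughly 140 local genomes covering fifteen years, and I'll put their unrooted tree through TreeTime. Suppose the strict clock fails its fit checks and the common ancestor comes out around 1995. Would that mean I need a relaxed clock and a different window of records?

The tree goes in unrooted, so regression will pick my root. TreeTime's misplaced roots make it fail roughly 20-40% of simulated strict-clock, constant-population trees, a risk to check in my cattle data. Failure alone wouldn't condemn the clock or 1995. I'll let BactDating find a root, fix that in TreeTime with settings unchanged, and compare dates and both posterior predictive and residual checks. If only the original fails, rooting is the likely culprit. If both fail, I'll examine the root, clock, recombination, population structure and temporal signal. I'll choose the records after that comparison.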